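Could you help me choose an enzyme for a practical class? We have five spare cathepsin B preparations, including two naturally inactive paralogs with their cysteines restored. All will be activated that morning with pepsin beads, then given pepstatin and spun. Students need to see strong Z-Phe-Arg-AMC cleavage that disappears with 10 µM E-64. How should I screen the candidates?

Pepsin carryover is the common worry, but your pepstatin and spin deal with it. The obvious screen demands inhibition as well as cleavage, and such double demands can exclude active enzymes. Bacteria that cut the polymer levan are similarly missed if they must clear the agar, which probably takes further digestion.

Your restored paralogs might indeed be active yet resist E-64, evade probes or rapidly digest themselves. Proving rescue would take an immediate assay against the inactive parent after brief activation. But your class needs to see inhibition, so a resistant or short-lived enzyme is as unsuitable as a dead one.

Use the ordinary screen on the class's timetable. Preincubate for fifteen minutes with 10 µM E-64 or vehicle, and choose a preparation with a strong rate and near-complete inhibition.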